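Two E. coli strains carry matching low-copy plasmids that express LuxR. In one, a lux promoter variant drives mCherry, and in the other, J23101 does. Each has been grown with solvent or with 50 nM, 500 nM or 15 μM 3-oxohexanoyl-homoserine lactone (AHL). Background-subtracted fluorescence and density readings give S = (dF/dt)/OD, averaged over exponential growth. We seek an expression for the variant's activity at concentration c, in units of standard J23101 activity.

Use the solvent-only reference at every concentration. To see why, write S_test(c) = kP(c), where P is promoter activity and k is the shared reporter factor. LuxR with AHL can reduce J23101's normal activity J by a fraction r(c), giving

S_ref(c) = kJ[1 − r(c)].

Matching doses therefore yields (P/J)/(1 − r), which doubles the answer if repression is one half. Since r(0) = 0, the desired quantity is

P(c)/J = S_test(c)/S_ref(0).

Evidence is too sparse to predict r. Use the dosed reference only to measure it, as r(c) = 1 − S_ref(c)/S_ref(0).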